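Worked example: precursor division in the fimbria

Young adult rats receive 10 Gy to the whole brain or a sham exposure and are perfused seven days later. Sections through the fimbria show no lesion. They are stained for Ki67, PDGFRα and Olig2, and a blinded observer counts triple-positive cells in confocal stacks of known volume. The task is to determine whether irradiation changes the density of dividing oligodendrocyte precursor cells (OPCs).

Counts of this kind arise from pairing a cell-cycle marker with markers of identity. Ki67 labels cycling cells of any lineage, so the other antibodies decide which cells enter the total.

When identity rests on NG2 alone, the total can include microglia. Dividing microglia can label for NG2 and retain their branches in unlesioned tissue, and they become roughly eight times as numerous a week after 10 Gy in young adult rats. Even branched NG2+/Ki67+ cells away from vessels must then be shown to lack Iba1 before they are called OPCs.

In this example, however, each counted cell carries PDGFRα and Olig2. That combination excludes microglia, so the ordinary calculation applies.

Divide each animal's count by its sampled volume in cubic millimeters. Compare irradiated animals with age-matched shams, using the rat as the unit of analysis, and give the ratio of the group means with a confidence interval. Report this as the change in dividing OPC density at seven days. Population growth and oligodendrocyte production require separate measurements.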